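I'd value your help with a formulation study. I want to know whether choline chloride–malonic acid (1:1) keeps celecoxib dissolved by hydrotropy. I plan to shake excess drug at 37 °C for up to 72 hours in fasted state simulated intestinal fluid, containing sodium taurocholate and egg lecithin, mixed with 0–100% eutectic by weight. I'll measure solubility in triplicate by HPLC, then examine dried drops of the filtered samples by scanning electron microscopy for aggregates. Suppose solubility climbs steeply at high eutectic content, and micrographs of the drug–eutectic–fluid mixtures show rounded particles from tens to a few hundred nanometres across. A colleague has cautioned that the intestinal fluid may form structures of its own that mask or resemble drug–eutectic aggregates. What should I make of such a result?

If I imagine concluding hydrotropy and later proving wrong, despite tight triplicates and clean chromatograms, I trace the error to the dried drop. HPLC tells me how much celecoxib passed the filter, but nothing planned tells me what the particles contain or whether they existed in the liquid.

Could the fluid supply them, as your colleague suggests? Taurocholate and lecithin form mixed micelles and vesicles, and dilution, salt and acid can shift these towards larger structures. The standard fluid holds roughly 2 mg/mL of these components, plus around 10 mg/mL of salts. That is ample to cover a dried spot with particles, and vesicles or their dried remains fall in the very size range you describe. Appearance alone would not separate them from drug aggregates, so this is a likely problem.

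Drying adds another. As water leaves, the salts and eutectic concentrate enormously, and material can separate into rounded deposits that never existed in solution. Hydrotropic clusters are usually transient and only about a nanometre to a few nanometres across, so I would not expect them to survive as objects this large.

I also wonder whether the solubility curve could establish the mechanism alone. It cannot, because ordinary cosolvency gives a roughly exponential rise that looks steep on a linear axis. At high eutectic content, the eutectic is effectively the solvent.

I would accept that the eutectic dissolves celecoxib well, but treat the particles as unassigned, most likely fluid components and drying residue, and hydrotropy as unproven. Image the fluid alone, drug-free eutectic in fluid, and drug with eutectic in plain buffer. Then examine the liquids by diffusion NMR or small-angle X-ray scattering, and look for a threshold in log solubility against eutectic concentration. Finally, dilute the loaded eutectic into intestinal fluid and follow dissolved drug over time, since much of it will probably precipitate.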